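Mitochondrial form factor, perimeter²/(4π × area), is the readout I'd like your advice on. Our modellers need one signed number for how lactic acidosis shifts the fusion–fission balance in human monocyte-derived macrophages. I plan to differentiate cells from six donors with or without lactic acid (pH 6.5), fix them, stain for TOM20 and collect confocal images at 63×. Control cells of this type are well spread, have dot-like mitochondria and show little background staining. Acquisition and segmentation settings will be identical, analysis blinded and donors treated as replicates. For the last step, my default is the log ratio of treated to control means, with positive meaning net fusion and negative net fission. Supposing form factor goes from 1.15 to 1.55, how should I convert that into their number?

The arithmetic is simple, since ln(1.55/1.15) is about +0.30. Whether that means net fusion depends on what happens between a mitochondrion in the cell and an outline in the image.

Fixation can fragment tubules, and patchy TOM20 staining can split them, but both groups are processed alike, and extra fragmentation in treated cells would oppose the proposed rise. Background can roughen outlines, although the controls show little. Blinding and donor-level replication deal with observer bias and inflated sample size.

The optical step is less secure. Mitochondria closer than roughly 250 nm laterally, or somewhat over twice that axially, blur into one object. In well-spread controls, the dots have room to lie apart. However, differentiation in lactic acid at pH 6.5 could change cell spreading, mitochondrial number or perinuclear clustering, and nothing stated establishes the geometry of the treated cells. Identical segmentation settings would not protect against a difference in crowding.

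Could that produce an effect this large? One circle has a form factor of 1, while two just touching and outlined together approach 2, or somewhat less after blurring. Chains of three score higher still. Turning a substantial share of the objects into pairs and small clusters could therefore yield 1.55 without any fusion. Fewer, larger or more branched objects would not settle the matter, because crowding predicts those too. Moreover, controls at 1.15 are already near the floor, so additional fission would barely register, and crowded fragments could even give a positive value.

True elongation remains plausible, but the sign is what the modellers need, and these images alone cannot secure it. I would report +0.30, recalculated as the mean of the six paired donor log ratios with its confidence interval, only as a change in apparent shape. It should not become a fusion–fission number until a live test of matrix continuity, such as local photobleaching or photoactivation of a matrix marker in both conditions, shows that the longer objects are connected mitochondria.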